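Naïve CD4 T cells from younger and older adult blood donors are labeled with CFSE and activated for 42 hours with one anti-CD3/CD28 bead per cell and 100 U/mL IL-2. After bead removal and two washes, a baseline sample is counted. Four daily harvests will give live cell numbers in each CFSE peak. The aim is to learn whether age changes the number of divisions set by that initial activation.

Replate the cells with 31.6 U/mL IL-2 as well as 5 µg/mL anti-IL-2 (MQ1-17H12) and 1 µg/mL basiliximab. The reason follows from how the counts arise.

A founder that divides i times leaves up to 2^i descendants. Thus N_i live cells represent C_i = N_i/2^i founders, and the average founder has divided M = Σ(i × C_i)/ΣC_i times. The burst size is the highest M reached.

For M to reflect the initial activation, secreted IL-2 must not prolong division, which calls for the antibodies. But M peaks late, and under antibodies alone its denominator, ΣC_i, dwindles as deprived cells die. The estimate is then weakest just where it is needed.

We therefore need something that preserves ΣC_i without moving M. With CD25 blocked, this IL-2 dose does so, despite being around triple the antibodies' neutralizing capacity.

That last step is empirical and comes from a single laboratory. Verify in both age groups that supplementation raises late ΣC_i while M agrees with adequately populated antibodies-only wells. Use less IL-2 if M increases.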